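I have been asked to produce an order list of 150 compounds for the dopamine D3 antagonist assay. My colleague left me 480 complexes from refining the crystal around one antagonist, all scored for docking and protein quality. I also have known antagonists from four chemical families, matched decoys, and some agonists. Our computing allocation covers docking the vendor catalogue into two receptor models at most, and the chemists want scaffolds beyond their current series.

Most people would first throw out every complex that misses the crystal pose or the aspartate salt bridge. But my order list depends on how the empty pocket ranks other molecules. A flipped ligand might leave just the space another family needs, and a faithful pose might leave a pocket that performs worse than the crystal. I need to test varied pockets before spending the allocation.

First I'll normalize the two scores so they point the same way, add them with equal weights, and keep about 25 complexes. I won't apply any RMSD or contact requirement.

Next I'll fingerprint those and the crystal. Each pocket residue gets bits for hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond interactions, separating charge signs and donors from acceptors. I'll cluster hierarchically on Jaccard distance, 1 − (shared bits / bits set in either), cutting at 0.6 and adjusting to get a handful of groups. Every group's best scorer goes forward, even a lone flipped pose. If time allows, so does every member of the small groups.

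After reserving some antagonists, I'll dock the rest, the decoys, and the agonists into each candidate and the crystal, taking the best of three runs. I'll plot true-positive rate against the square root of false-positive rate and convert the area A to 100 × (A − 1/3)/(2/3), where zero is random. I need this for antagonists against decoys and, separately, against agonists.

Refinement favors its own ligand's family, so I'll also calculate each family's enrichment at 1%, 5%, and 10%, dividing the fraction recovered by the fraction of the library selected. That shows whether one family explains a gain.

This approach has only narrow, retrospective support, so my choices must hold up on the reserved antagonists. Then I'll screen the catalogue with the two pockets that best cover the chemistry we want, including the crystal if it earns a place, and draw the 150 from their top ranks.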